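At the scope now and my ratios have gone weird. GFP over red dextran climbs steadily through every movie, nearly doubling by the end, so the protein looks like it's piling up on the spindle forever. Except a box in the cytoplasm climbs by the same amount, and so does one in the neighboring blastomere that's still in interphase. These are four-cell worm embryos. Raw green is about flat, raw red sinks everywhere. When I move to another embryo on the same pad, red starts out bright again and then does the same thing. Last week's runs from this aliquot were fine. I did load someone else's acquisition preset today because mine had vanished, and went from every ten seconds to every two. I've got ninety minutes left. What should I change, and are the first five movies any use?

You're almost certainly bleaching the red dextran. Red falling everywhere while green stays flat explains the rising ratio, and a bright start in each new embryo shows that the loss follows illumination. You're taking five times as many exposures, and the borrowed preset may also use more red excitation.

Open one of last week's files and copy the laser powers, exposures, gain and z settings from its metadata, or use the reuse settings command if you have one. Go back to ten seconds and test a fresh embryo for three minutes, aiming for no more than a few percent loss of cytoplasmic red. If it still fades, halve the red power and use fewer planes. If you need two-second resolution, keep that for green and take red every fifth frame. Spend about ten minutes on this, save the preset under your own name, and use the rest for collecting. Find and focus embryos with transmitted light.

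The first five movies are probably usable. Subtract the background from each channel, then divide the spindle's green-to-red ratio by the ratio in a cytoplasmic box in the same cell, frame by frame. Dextran mixes quickly and your boxes climb by the same amount, so this should cancel the bleaching. Check it on a second cytoplasmic box, which should now stay flat near 1. The steady climb itself isn't accumulation, but a spindle signal that survives correction may be.

If red gets too noisy toward the end, drop those frames or use the green spindle-to-cytoplasm ratio alone. Report that ratio in any case, because dextran itself gathers in the worm spindle region after nuclear envelope breakdown, so dividing by it can hide real enrichment. Analyze last week's movies the same way before comparing them. If you need a volume correction, try red polyethylene glycol (PEG) another day, checking it against free GFP.

Also check that those five embryos divided on schedule, since the extra light could have harmed them. If they're still on the pad, take a quick look now to see that they're still cleaving. Exclude any that slowed or arrested, and take a dark frame with today's original camera settings before leaving.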